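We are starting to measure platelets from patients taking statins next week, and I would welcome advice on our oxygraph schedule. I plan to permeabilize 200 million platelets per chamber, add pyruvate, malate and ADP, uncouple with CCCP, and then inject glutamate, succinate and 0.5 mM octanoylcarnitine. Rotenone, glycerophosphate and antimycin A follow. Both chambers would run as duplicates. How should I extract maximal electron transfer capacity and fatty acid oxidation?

Give the chambers different jobs. Octanoylcarnitine at that dose can reduce uncoupled platelet respiration on NADH-linked substrates, so your duplicates could agree well while both underestimate capacity. Adding it so late also gives no measure of fatty acid oxidation.

In chamber A, follow your schedule without octanoylcarnitine. Retitrate CCCP after glutamate and succinate, because its optimum can shift. That plateau, less the antimycin-resistant rate, is your capacity.

In chamber B, begin with ADP and 0.1 mM malate. Once flux settles, add octanoylcarnitine and then cytochrome c. The total rise above the low-malate level is fatty acid oxidation. Afterwards, supply the remaining substrates and uncouple.

Before antimycin, bring both chambers to succinate, glycerophosphate and rotenone, and check that their rates agree. Platelets may need more CCCP after glycerophosphate. Agreement cannot rule out NADH pathway inhibition, since rotenone has blocked that route.

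The inhibition is thinly documented, so try your original injection against vehicle on spare platelets. Calculate the fractional loss as 1 − (after/before), using antimycin-corrected rates from either side of the injection.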